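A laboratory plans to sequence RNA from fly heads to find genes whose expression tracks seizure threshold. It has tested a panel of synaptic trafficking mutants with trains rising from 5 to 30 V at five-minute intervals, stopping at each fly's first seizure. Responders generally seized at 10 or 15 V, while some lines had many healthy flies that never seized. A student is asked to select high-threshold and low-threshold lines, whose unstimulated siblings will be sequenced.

**1. Can lines with many non-responders go straight into the high-threshold group?**

No. Early weak trains can apparently guard against later seizures despite the rests, more so in some genotypes. The sequencing could end up comparing lines that differ in their response to repeated stimulation while having similar initial thresholds.

**2. What should the student do first?**

The student should randomly allocate new flies from every line and matched control to the original ladder or to 20, 25 and 30 V only, then compare the fractions seizing. Fixed thresholds predict equal fractions under both schedules, because both end at 30 V. This direct check matters because evidence for the protection is limited and it does not appear in every strain.

**3. Which lines qualify as resistant?**

Choose those that seize less often than their controls under both schedules, using Fisher's exact test within each. Set aside lines that resist only the low start. For these, a high start delayed by 15 minutes can show whether the earlier trains or the longer mounting was responsible.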